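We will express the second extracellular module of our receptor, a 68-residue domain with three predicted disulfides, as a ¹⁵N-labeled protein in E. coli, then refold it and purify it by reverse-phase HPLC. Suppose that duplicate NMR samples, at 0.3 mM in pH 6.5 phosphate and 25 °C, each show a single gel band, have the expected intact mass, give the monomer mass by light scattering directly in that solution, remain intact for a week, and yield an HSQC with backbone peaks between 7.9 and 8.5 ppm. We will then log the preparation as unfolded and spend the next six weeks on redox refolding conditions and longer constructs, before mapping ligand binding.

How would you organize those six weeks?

Amide peaks confined to 7.9–8.5 ppm do suggest that the chain lacks a stable fold in that tube. Light scattering in the same solution argues against aggregates hiding a folded population, and the gel, mass and stability make proteolysis unlikely. Scrambled disulfides remain possible, since all fully oxidized isomers weigh the same, and so do poorly chosen boundaries.

However, going from that spectrum to a failed preparation assumes that the chain and its disulfides are sufficient for folding. Many small extracellular modules with six cysteines, notably LDL receptor type A repeats, are organized around calcium and can look disordered without it even when correctly linked. The receptor normally sits in millimolar calcium. Acidic reverse-phase HPLC would strip the ion, and phosphate buffer supplies none, so every listed check could pass on good protein that merely lacks its metal. Without the sequence I cannot say this is the likeliest explanation, but the risk is six weeks spent rejecting usable material, because each new preparation would be purified and judged the same way. Calcium can also steer disulfide pairing, so a redox screen without it might never favor the native isomer.

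Spend the first two days exchanging an existing sample into 20 mM PIPES or Bis-Tris at pH 6.5, since calcium would precipitate in phosphate, and record HSQCs before and after adding 5–10 mM calcium chloride. If the peaks disperse, move directly to assignment and ligand mapping in that buffer. If they do not, log the preparation as unfolded and proceed as planned, keeping calcium in the refolding and NMR buffers. Use weeks one to three for glutathione ratios and pH, following isomers by HPLC while the longer constructs are cloned, weeks four and five for those constructs, and week six for labeling the best candidate.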